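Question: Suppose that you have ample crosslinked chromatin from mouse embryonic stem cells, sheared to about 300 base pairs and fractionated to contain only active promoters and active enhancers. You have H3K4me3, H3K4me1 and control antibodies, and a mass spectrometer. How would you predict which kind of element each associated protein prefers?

Model answer: Inferring identity from a marker is risky when something else present shares it. Primers meant for one diatom genus, for example, also amplify another in Arctic water and inflate species counts.

In whole chromatin, the intruders are Polycomb proteins. Pulldowns reflect everything a protein covers, and the broad regions around repressed promoters have little of either mark, so PRC2 narrowly earns a false enhancer call. That error requires repressed regions in the input, and this preparation has none.

The ordinary comparison therefore serves. Run all three pulldowns, average the emPAI abundance scores across replicates, and retain proteins at least fivefold above control. Predict promoter preference where H3K4me3 scores higher, and enhancer preference where H3K4me1 does.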